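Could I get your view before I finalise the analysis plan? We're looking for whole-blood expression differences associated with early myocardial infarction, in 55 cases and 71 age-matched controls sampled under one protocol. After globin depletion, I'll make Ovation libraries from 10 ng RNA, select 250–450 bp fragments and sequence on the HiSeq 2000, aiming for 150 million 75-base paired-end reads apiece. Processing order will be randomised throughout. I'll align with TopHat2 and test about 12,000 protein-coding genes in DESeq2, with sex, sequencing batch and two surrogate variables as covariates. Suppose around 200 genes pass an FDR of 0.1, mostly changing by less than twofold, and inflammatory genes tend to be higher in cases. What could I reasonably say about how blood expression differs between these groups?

The first question is whether preparation could manufacture the pattern. Globin depletion can remove some other transcripts and slightly degrade RNA. Ovation priming and amplification favour certain sequences and capture intronic RNA, while size selection, sequencing and alignment add length, GC and mappability biases. These effects can exceed twofold between genes, but each gene is compared with itself across identically treated samples. Producing a coordinated inflammatory shift would require the bias to follow case status, which one protocol, randomised processing and batch adjustment make unlikely. Amplification from 10 ng mainly adds noise for scarce transcripts. Another platform should therefore recover the overall direction, although some marginal genes would lose significance.

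Collection stabilises, and extraction pools, RNA from all blood cells, so cell composition matters more. A modest rise in neutrophil proportion could produce changes of this size, and two surrogate variables may not absorb it. That would still be a real difference in whole blood, but need not mean altered transcription within cells. Blood counts or deconvolution would help distinguish these explanations.

The reasonable conclusion is that early myocardial infarction is associated with modest whole-blood expression differences in about 200 genes, with inflammatory transcripts tending to be higher in cases. At an FDR of 0.1, roughly 20 may be false discoveries, so the overall pattern is firmer than any single borderline gene. It should be reported as an association that may reflect cell mixture, treatment, risk factors or the infarction itself, without implying cause or prediction.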